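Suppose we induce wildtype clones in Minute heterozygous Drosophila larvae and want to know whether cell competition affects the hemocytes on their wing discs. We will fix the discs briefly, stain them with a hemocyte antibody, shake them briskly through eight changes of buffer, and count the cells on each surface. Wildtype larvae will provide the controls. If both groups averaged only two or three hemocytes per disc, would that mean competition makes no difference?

It would not, as we can see by following how the count is produced.

A fixed disc starts with A hemocytes on its surface. Washing removes some, leaving a fraction f, so the count is N = A × f. Comparing competing discs (c) with wildtype discs (w) gives:

Nc/Nw = (Ac/Aw) × (fc/fw).

Without washing, we see the starting numbers, which vary widely, and learn nothing about retention. After three or four gentle washes, wildtype discs have lost most of their hemocytes while competing discs keep more, probably because their cells grip more tightly. Further washing depletes competing discs too. As both fractions approach zero, so do both counts, whatever the starting numbers were. Brief fixation followed by many vigorous washes leaves few cells in either group, although the share due to fixation, force or wash number is uncertain.

Results differ between labs, so measure the loss at your own bench:

1. Use a fluorescent hemocyte reporter, since antibody staining adds washes.
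2. Fix both groups together for 30 minutes at room temperature in PBS containing 4% paraformaldehyde and 0.05 M EGTA.
3. Count both after zero, four and ten gentle 10-minute washes in PBS with 0.1% Tween-20, and after four vigorous washes.
4. Calculate Nc/Nw for each treatment.

A ratio that rises with gentle washing supports unequal retention and should be confirmed on fresh discs. A steady ratio means washing is not creating the contrast. A gap that vanishes only with vigorous washing implicates force. If no treatment shows a gap although competing clones are present, the effect does not reproduce in your setup.

Because N depends on both A and f, a washed count does not directly measure recruitment in life. Set the supposed negative aside, run the series, and then use one fixation and wash protocol throughout, reporting unwashed and washed counts together.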